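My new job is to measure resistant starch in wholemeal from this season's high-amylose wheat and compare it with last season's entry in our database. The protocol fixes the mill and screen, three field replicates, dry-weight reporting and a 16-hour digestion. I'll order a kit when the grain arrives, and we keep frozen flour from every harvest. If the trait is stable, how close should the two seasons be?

Most people would ask about a wetter harvest adding water to the flour, but dry-weight reporting removes that.

What remains is that I'm comparing numbers made with supplies bought a year apart. Two products can meet one description and still differ in whatever my measurement responds to. I remember that powders sold as the seaweed polysaccharide fucoidan vary enormously, some containing none detectable, yet can pass a casual infrared check.

For me, the purchased unknown is pancreatic α-amylase, and the easy check is the kit control. If the lot changes with the harvest, I could write up an enzyme difference as an effect of weather. Labelled activity won't tell me the direction, and close replicates won't warn me.

So I can't promise close agreement. Identical wholemeal can read about twice as high with one α-amylase lot as with another, even though kit controls and purified starch scarcely change. Something in the flour may hinder certain lots, but that is unproven. The factor also varies by flour, which rules out borrowing a correction and makes even same-run ratios uncertain.

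I'll record the amylase lot, thaw last season's flour, and assay both harvests together, three biological replicates each, alongside normal and high-amylose reference wholemeals. Before quoting any fold change between seasons, I'll repeat the comparison with a second lot and keep only the conclusion that survives both.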